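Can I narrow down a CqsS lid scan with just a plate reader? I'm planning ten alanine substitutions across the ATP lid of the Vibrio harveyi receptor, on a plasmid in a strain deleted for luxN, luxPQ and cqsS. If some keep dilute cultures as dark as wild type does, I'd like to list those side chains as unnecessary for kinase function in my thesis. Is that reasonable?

Assay autophosphorylation of the dark mutants before listing any of them. Purify each alongside wild type, incubate equal amounts with [γ-32P]ATP, and compare the bands on one gel. Your plate reader catches dead kinases but can miss weakened ones. The lid mutant K371A still represses light from a plasmid even though it gives a reproducibly weaker band, probably because the remaining activity is sufficient. Report dark mutants with faint bands as "impaired in vitro." For any you can't assay, write "retains repression" and leave the side chain off your list.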